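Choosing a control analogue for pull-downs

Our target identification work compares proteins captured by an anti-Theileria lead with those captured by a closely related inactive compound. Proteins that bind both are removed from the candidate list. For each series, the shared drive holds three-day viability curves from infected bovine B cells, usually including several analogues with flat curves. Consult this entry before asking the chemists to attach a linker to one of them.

1. Treat every flat-curve analogue as untested against the parasite. Host cells can grow normally for days with a load reduced about as much as by buparvaquone. An unrecognised active control could make you subtract the true target.
2. Expose cells to each candidate at 10 µM for 48 hours. Include vehicle, the lead and 50 ng/mL buparvaquone to establish the range of responses.
3. Stain with DAPI and for H3K18me1, then count host cells and parasite nuclei per cell. Score at least 50 cells per condition in three experiments. Merely scoring cells as infected hides partial loss.
4. Work out 1 − (treated nuclei per cell / vehicle nuclei per cell). A reduction beyond three vehicle standard deviations disqualifies the control, however healthy the culture looks. Keep that compound as a possible lead.
5. Choose an analogue whose reduction is consistently near zero, and recheck it with the linker attached, since modification can change activity. How often flat curves conceal activity is unknown, so check every series.
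6. Search both bovine and parasite proteins, because even a host-sparing compound may act through the host.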